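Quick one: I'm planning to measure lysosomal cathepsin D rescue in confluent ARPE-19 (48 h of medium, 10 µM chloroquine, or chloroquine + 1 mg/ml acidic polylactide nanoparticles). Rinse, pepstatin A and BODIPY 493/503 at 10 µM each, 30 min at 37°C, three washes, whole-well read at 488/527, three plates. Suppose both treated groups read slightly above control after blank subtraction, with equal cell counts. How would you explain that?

The plate reader responds to green dye retained anywhere in the well, so the explanation depends on what holds that dye through three washes. The usual cathepsin D probe is BODIPY FL–pepstatin A, a covalent conjugate in which pepstatin anchors the fluorophore to the enzyme's active site. As written, this protocol uses pepstatin A and BODIPY 493/503 as separate compounds. Pepstatin will bind the enzyme invisibly, while the free dye will partition into neutral lipid, chiefly lipid droplets. Mixing them does not link them, so essentially none of the signal depends on cathepsin D.

Both treatments could raise that signal. Chloroquine impairs lysosomal lipid turnover, and 48 hours of exposure could leave modestly more stainable lipid per cell. Internalised or adherent polylactide particles may also retain the hydrophobic dye, perhaps enough to hide any fall in lipid. Their contribution is less certain and is not needed to explain the rise with chloroquine alone. Equal cell counts and ordinary blank subtraction correct neither effect.

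If there were no rescue at all, both treated groups could therefore read slightly above control. Much the same pattern could appear with real enzyme rescue if stored lipid cleared slowly or the particles held dye.

The likeliest explanation is chloroquine-associated lipid accumulation, and the result says nothing reliable about cathepsin D rescue. Omitting pepstatin should leave the readings essentially unchanged, and imaging should show stained lipid deposits. For the intended measurement, use the BODIPY FL–pepstatin A conjugate at roughly 1 µM for 30 minutes, with excess unlabelled pepstatin to define nonspecific binding in each group and a nanoparticle-only condition. Chloroquine should then lower the specific signal, and rescue would move it back towards control. A lysate activity assay or a blot for mature cathepsin D would provide supporting evidence.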